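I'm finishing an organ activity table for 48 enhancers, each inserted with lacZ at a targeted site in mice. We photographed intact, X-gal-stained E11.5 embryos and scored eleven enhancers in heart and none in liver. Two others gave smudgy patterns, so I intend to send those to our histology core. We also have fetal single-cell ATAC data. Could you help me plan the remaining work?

Expand that shipment to include all eleven heart enhancers, however clean they look. Liver signal can be overlooked or credited to the heart, probably because the liver is blood-coloured and tucked just below it. Sending only smudgy specimens leaves those cases undiscovered.

1. Add candidates from your ATAC data. Take each enhancer's strongest overlapping peak, depth-normalise, log-transform and z-score across cell types. Include those peaking in liver populations, counting erythroblasts. Accessibility predicts activity only modestly, so use it just for selection.

2. Write "no xylene" on the core's request form, since routine processing can dissolve your stain. Ask for graded ethanol followed by paraffin:alcohol mixtures.

3. Request 5 µm sections spanning heart and liver, imaged without counterstain for signal and with haematoxylin and eosin for anatomy.

4. Require blue within liver cells on two or more sections, in two independent embryos for your targeted insertions. Include a nontransgenic control and check that previously visible staining survived.

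5. Tabulate positive/scorable counts and examination method. Unsectioned liver negatives should read "not detected in whole mount".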